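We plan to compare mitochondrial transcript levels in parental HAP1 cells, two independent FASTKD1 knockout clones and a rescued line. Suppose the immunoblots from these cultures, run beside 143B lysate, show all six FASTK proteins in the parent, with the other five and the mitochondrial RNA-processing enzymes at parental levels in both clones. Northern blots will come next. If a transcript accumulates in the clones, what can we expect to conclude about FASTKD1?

We expect to read the result as the effect of losing one gene.

That reading can fail when a wild-type line already lacks a member of the family. Laboratories differ, for example, on whether parental HAP1 expresses FASTKD2, so each stock needs its own check. In a stock without it, a FASTKD1 knockout would be missing two members. The reading can also fail when a relative or a processing enzyme rises or falls after editing.

Our blots address both concerns in the very cultures we will analyze. The parent makes the whole family, and FASTKD1 is the only measured protein that changes in the clones. We therefore have no reason to change the background.

We will quantify precursor and mature transcripts, normalize them to a loading control, and compare each clone with the parent. We will then ask whether restoring FASTKD1 reverses each difference. If a transcript accumulates in both clones and returns to its parental level on rescue, we will conclude that FASTKD1 normally limits its abundance.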